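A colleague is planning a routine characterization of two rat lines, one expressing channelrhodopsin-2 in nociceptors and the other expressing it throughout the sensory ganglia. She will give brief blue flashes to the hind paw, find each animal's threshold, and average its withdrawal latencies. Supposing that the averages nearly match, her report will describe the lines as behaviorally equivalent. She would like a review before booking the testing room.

The flashes will give useful thresholds, but they cannot establish equivalence. In mice, nociceptor and all-afferent lines that differ only modestly under pulses separate sharply under a slow ramp. The nociceptor line withdraws early and consistently, while individual all-afferent mice respond promptly on some trials and much later on others. Averaging conceals that inconsistency. The contrast is established in mice, so she should treat her rats' ramp responses as unknown until measured.

She should aim a mounted, programmable source at the stationary paw of an acclimated rat and choose peak intensity and trial spacing in a short pilot. Alongside the pulses, seven 15 s ramps per animal are a reasonable start, with automatic timing and the light ending at withdrawal.

For each waveform, she should plot the cumulative latency distribution and calculate each rat's median latency and coefficient of variation, which is its standard deviation divided by its mean. Each rat counts as one replicate. I recommend booking the room for both waveforms and basing the report on latency and within-rat variability together.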